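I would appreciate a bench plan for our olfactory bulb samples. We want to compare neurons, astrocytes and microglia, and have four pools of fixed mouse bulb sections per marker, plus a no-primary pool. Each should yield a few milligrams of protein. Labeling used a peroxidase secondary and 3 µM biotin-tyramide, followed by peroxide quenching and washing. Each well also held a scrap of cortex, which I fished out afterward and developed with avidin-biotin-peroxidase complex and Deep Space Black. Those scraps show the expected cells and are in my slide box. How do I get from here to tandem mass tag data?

Give all thirteen bulb pools the same thorough, hot lysis, because uneven extraction from fixed tissue will carry through to every later measurement.

An extra decision arises when a study replicate has itself been stained to check labeling. People tend to discard it, expecting avidin or precipitate to spoil capture, although it remains usable after hot SDS and should be kept and compared with the unstained ones. You stained only scraps of cortex, after taking them out of the wells. They are not the tissue you are studying, and all your bulb replicates are intact. Leave the slides in their box and follow the standard workflow.

1. Put each pool in its own tube with 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Sonicate until the tissue is dispersed.
2. Heat every tube for a full hour at 99 °C.
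3. Spin out the debris, assay the supernatants and take the same amount of protein from each, including the control.
4. Reduce and alkylate, then bring the SDS down to 2% by dilution.
5. Bind to equal amounts of streptavidin beads, wash them all alike and digest the proteins on the beads.
6. Allocate the digests at random to separate channels of a tag set large enough for thirteen samples. Label, combine and acquire.
7. Look at total signal per channel before normalizing. Use the no-primary pool to identify background binding, and do not scale it up to match the labeled pools.
8. Run principal component analysis and draw a clustered heatmap to confirm that the pools group by marker, then make your cell-type comparisons.

You need no adjustment for staining, since nothing in the run was stained. Do record which mice supplied each pool, because pools cut from the same animal are technical replicates.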